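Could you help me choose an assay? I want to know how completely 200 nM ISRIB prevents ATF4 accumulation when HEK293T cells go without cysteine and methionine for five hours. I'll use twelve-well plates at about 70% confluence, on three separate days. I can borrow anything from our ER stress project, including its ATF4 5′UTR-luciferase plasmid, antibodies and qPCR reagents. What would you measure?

Your question turns on whether anything is left over, and the quickest of your tools would answer it indirectly, outside the conditions it normally serves. A proxy that works well with one stimulus may barely respond to another. Its return to baseline then says little, especially if the real target has additional controls of its own.

The plasmid reports translation through ATF4's leader, whereas the amount of ATF4 also reflects transcription and degradation. Starvation induces the reporter weakly and may limit luciferase production as well. Nobody has established which of these matters, but relying on the plasmid would push you toward declaring the response abolished when it isn't.

With your cells and dose, ISRIB can suppress the starvation-induced reporter completely while reducing ATF4 protein only in part, although both are blocked under ER stress. Make a Western blot your primary assay, and expect an intermediate band, whose size you'll have to measure.

Set up six conditions: complete medium, starvation and tunicamycin, each with vehicle or ISRIB. If you also read luciferase, take it at the same five hours and report it separately. Express inhibition as the fall caused by ISRIB divided by the rise caused by stress. Provided that tunicamycin's induction is blocked, your compound is active, and you should report the remaining starvation band as incomplete suppression.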